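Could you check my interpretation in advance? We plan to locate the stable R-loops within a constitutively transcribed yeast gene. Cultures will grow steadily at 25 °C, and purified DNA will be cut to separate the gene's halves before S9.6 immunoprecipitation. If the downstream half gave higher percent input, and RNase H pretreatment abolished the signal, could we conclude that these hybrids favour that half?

Your measurement comes after purification, so I first asked whether the target could be lost along the way. Preparative steps can undo delicate associations and leave a misleading blank. With this assay, hybrids at genes switched on minutes earlier can go undetected, probably because they are too unstable to survive extraction.

You, however, are mapping stable hybrids at a continuously active gene, which is just where the method is suitable. The result you describe would support your conclusion, with RNase H sensitivity showing that the antibody was recovering RNA–DNA hybrids.

Run the usual procedure on independent cultures, normalise each amplicon to its own input, and report the downstream preference at the resolution of your restriction fragments.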